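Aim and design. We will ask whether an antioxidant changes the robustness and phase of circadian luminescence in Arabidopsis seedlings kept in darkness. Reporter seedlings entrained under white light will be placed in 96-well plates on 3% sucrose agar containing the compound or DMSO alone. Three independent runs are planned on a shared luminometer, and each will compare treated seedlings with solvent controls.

Timing. Plates will not be loaded ahead to await the instrument. In this system, holding seedlings in wells for one to three further light/dark cycles progressively damps their rhythms and delays phase by about an hour per cycle. Unequal waits would therefore introduce differences unrelated to the compound.

Seedlings will be entrained on growth plates at 22°C in 12 h light/12 h dark at 100 μmol m^-2 s^-1. Both groups will be transferred at six days old, in the second half of the day, and recorded from that dusk at 21°C.

Outcomes. FFT-NLLS will provide period, phase and relative amplitude error (RAE), which rises as rhythms become less reliable. Excluding failed fits biases the average toward strong rhythms, so these seedlings will receive an RAE of 1. The primary outcome will be the treated-minus-control difference in all-seedling mean RAE within each run, accompanied by fitted-only means and failure percentages.

Rescheduling. If a booking moves, we will sow a new batch to reach six days old on the new recording date.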